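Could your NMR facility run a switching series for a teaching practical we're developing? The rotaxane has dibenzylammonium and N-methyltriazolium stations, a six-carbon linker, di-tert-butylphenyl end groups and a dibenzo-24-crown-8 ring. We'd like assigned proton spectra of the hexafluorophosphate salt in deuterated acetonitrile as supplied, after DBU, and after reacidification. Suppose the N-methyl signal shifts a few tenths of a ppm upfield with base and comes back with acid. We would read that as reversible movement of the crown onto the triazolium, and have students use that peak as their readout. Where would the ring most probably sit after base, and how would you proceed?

In the salt as supplied, the crown should sit almost entirely on the dibenzylammonium, whose hydrogen bonds make it a much better station than the triazolium. Removing the proton leaves an amine with little attraction for the ring, so the permanently charged triazolium becomes the best site. A six-carbon linker is no obstacle, and the di-tert-butylphenyl groups prevent dethreading.

My first question is whether DBU is strong enough, because an encircling crown makes an ammonium unusually hard to deprotonate. That difficulty is greatest when the ring has nowhere else to go. Here the second station repays part of the lost binding, and DBU is a strong base in acetonitrile. Incomplete conversion should also be visible as residual signals from the encircled ammonium.

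Could the methyl move without the ring arriving? Deprotonation alone is too remote to give a few tenths of a ppm, and changes in ion pairing should be small with hexafluorophosphate in this solvent. Decomposition would not reverse with acid. An upfield shift, meanwhile, makes good sense for a methyl lying over the crown's aromatic rings. Base might exchange the triazolium ring proton for deuterium and weaken that signal, but this would leave your methyl readout usable.

I am therefore fairly confident that the ring would sit mainly at the triazolium after base, and I would run the series as you propose. We would add DBU until the spectrum stops changing, then reacidify with enough acid to cover all the base. The assignments you requested should supply corroboration, with the benzylic methylenes moving upfield as the free amine forms and the methylene on the triazolium nitrogen probably moving downfield. The N-methyl singlet is a sensible peak for the students to follow.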